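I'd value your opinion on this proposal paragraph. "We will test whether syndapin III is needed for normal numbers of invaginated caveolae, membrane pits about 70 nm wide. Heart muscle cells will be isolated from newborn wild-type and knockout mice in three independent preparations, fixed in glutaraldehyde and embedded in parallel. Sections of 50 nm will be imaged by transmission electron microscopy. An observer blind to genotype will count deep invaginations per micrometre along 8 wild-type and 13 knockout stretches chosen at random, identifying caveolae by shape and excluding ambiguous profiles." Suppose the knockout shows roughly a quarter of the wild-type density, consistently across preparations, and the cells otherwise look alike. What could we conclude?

Glutaraldehyde crosslinks proteins and fixes lipids poorly, so caveolae can change shape during fixation, and a 50 nm section catches only some of them with an open neck. Both effects limit the accuracy of absolute densities. Here, however, the genotypes are processed in parallel, sectioned alike and scored blind by the same criteria. To create a fourfold difference, fixation would have to erase most pits selectively in the knockout, or induce them selectively in the wild type, in cells that otherwise look alike. That is far less plausible than a real deficit. Sparse sampling adds scatter, but randomly chosen stretches would be unlikely to give the same large reduction in three independent preparations. The unequal numbers of stretches introduce no bias, since counts are expressed per micrometre.

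The result would support the conclusion that syndapin III is needed for normal numbers of invaginated caveolae in newborn mouse heart muscle cells, with roughly a quarter persisting without it. Report the densities for each preparation, treating preparations as the replicates. The design answers the question posed.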